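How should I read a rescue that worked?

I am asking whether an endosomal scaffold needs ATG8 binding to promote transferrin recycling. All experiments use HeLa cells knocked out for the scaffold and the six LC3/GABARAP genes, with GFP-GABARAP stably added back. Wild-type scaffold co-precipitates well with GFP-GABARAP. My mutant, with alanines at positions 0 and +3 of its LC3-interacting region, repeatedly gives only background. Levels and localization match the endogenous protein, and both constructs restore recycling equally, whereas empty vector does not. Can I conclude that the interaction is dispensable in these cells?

Best answer: Yes, that is a reasonable reading, within the sensitivity of your assays.

Normal rescue by this kind of mutant becomes ambiguous when other members of the ATG8 family are present. The substitutions may disrupt the interaction you happened to measure while leaving enough binding to its relatives to do the job. In ordinary HeLa cells, I would therefore ask for a short deletion extending through the motif's downstream flank, with both mutants checked against each of the six proteins.

Your cell line settles that concern. Its only LC3/GABARAP protein is the GABARAP you put back, and that is also the bait your mutant fails to bind. Whatever affinity the scaffold retains for the other five cannot contribute to recycling, because they are absent. You need no further construct or bait panel for this conclusion.

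Present the binding blots with their inputs next to the recycling curves for wild type, mutant and empty vector, showing the variation between independent experiments. State that detectable binding to GABARAP is not required for the scaffold to support transferrin recycling in this background.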